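Can dividing by a total create a pattern? RNA sequencing counts are scaled to each sample's total reads, assuming that every gene keeps pace with that total. Many don't, so unrelated genes can end up correlated. Any ratio can mislead when its denominator moves independently of the quantity of interest.

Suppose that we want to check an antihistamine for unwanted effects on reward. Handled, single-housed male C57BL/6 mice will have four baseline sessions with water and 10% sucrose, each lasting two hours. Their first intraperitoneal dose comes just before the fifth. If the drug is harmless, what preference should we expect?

Preference also rests on a total, sucrose plus water, and anything that enlarges that total alone lowers the score. Here an unfamiliar injection, even of saline, raises water drinking, probably through stress, while sucrose intake barely changes. Expect a drop that makes a harmless drug look guilty. Unlike the sequencing problem, this one is best prevented before measurement.

1. Record both volumes in the uninjected sessions, subtracting empty-cage drip.
2. Inject vehicle just before sessions on consecutive days until dosing, allowing about two weeks of preparation.
3. Wait for water and preference to regain their uninjected ranges. Three successive sessions is a reasonable, unvalidated criterion.
4. Use those sessions as baseline, and keep a vehicle group on the drug day.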